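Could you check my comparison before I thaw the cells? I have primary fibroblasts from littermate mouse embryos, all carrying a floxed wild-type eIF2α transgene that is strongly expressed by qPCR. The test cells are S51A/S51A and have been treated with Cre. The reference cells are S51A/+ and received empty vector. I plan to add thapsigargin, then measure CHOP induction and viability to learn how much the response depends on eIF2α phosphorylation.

Plentiful transgene mRNA can yield very little protein. When a transgene is the only source of wild-type eIF2α and must compete with the mutant form, cells that grow normally may still fail under stress. That would make Cre-negative S51A homozygotes a doubtful reference.

Your reference cells, however, are S51A/+. They have an endogenous wild-type allele and do not rely on the transgene for rescue, so they are already the appropriate control. Go ahead with thapsigargin and vehicle in both groups, confirm deletion as usual, and compare responses using embryos as replicates.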